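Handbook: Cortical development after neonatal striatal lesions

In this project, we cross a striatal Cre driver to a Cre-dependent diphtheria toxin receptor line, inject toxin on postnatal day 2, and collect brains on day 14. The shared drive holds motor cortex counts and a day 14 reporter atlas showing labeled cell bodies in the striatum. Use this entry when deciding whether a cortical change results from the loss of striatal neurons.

1. Prepare a day 2 reporter atlas that includes motor cortex. This matters most, because permanently recombined cells can lose visible label by day 14.
2. List even barely fluorescent populations as candidate casualties, since low receptor levels can be lethal.
3. Stain for cell death and microglia at daily intervals until collection. A burst can arrive several days late and subside quickly, and its timing is too poorly established to borrow from another line.
4. Count the striatum and every cortical layer, using a standard strip width for cortex, because labeling alone does not prove loss. Record 100 × ablated count / control count against toxin-injected Cre-negative littermates.
5. Select specificity controls from populations negative on day 2, as these are the least likely to be direct targets.
6. Repeat the striatal lesion by local receptor delivery without the driver, to test whether it suffices.
7. Separately ablate any unintended population, to test the rival explanation. Assign the change to striatum when step 6 reproduces it and this step does not.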